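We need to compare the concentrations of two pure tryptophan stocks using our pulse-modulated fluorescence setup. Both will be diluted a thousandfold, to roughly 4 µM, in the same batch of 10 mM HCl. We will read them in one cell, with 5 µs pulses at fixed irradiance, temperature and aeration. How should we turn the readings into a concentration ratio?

Your pulses are long enough for light to redistribute molecules between bright and dim forms, which misleads anyone who assigns the time course to a single process. In unbuffered acid, tryptophan does brighten over 0.5–10 µs, probably by changing protonation, and this obscures its triplet decay.

You aren't interpreting a time course, however. With identical acid and illumination, the average brightness per molecule changes by the same factor in both samples, and that factor cancels. Keep the plain HCl, subtract an acid blank from each reading, and divide one by the other. Repeat with independent dilutions to estimate the uncertainty.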